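A marker is known to be specific only among the things it was tested against. CD4 distinguishes helper T cells from B cells in mouse spleen. In rats, most B cells of the spleen's marginal zone carry it too, and get counted as T cells.

Archaeology offers a similar pattern. Ancient faeces with a supposedly human lipid signature can contain abundant dog DNA, perhaps because dogs shared people's food. Trusting the signature risks adding a dog's meals to the human diet.

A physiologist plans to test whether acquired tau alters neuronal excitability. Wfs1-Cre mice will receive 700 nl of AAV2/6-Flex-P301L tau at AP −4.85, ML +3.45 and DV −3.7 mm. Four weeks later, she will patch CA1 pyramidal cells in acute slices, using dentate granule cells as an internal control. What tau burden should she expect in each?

Her control depends on one gene excluding every unwanted source, and any overlooked population sharing that gene will be selected too. Wfs1 stands where CD4 and the lipids stood. The counterpart of the B cells may be ventral stellate neurons that supply the dentate, although this has not been shown. Her control cells could then carry tau, and their responses be dismissed as nonspecific.

She should expect dentate tau and weaker CA1 labeling, because destination in Wfs1-Cre mice also depends on injection depth. For CA1-selective spread, she should raise the tip to DV −3.3 mm and verify the projection with a Cre-dependent reporter. After recording, she should map each injection and stain both subfields for human tau before accepting the dentate as a control.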